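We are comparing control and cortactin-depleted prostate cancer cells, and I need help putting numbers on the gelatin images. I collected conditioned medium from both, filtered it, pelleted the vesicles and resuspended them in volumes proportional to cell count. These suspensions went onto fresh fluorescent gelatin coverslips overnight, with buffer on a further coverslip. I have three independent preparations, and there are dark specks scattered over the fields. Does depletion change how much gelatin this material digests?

The usual first choice is to measure total degradation per field, and for your experiment that is correct.

Whole-field totals become misleading when cells are growing on the gelatin. They then mix digestion under cells with digestion by released protease, which can change by very different amounts. Such images need separate counts, with distant spots divided by cell-free area, plus live tracking to assess footprints. You applied filtered, pelleted material to fresh coverslips, so the entire field is cell-free and nothing has crawled across it. There is just one compartment to measure.

Choose fields without looking at the sample labels. Set one intensity threshold and size limit, checking against hand counts that the smallest specks are retained. Divide the spot count by field area, or use the fraction of area darkened if spots merge. Subtract the corresponding value for the buffer coverslip.

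Average the fields within each preparation and compare control with depleted samples across the three preparations. Since you adjusted for cell count, the comparison reflects pelletable gelatin-degrading activity released per cell.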